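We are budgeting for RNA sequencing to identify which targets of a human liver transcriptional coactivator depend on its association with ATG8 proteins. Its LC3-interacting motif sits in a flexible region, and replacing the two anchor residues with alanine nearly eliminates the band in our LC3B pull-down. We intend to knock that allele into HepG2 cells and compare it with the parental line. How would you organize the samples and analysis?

Settle the allele before editing. Your mutant may still engage other ATG8 paralogs, in which case dependent genes could look unchanged however deeply you sequence.

First, build a companion deletion from −1 through +8, with the aromatic anchor as 0, avoiding localization signals. This span has been supported in only one protein, so treat it as provisional.

Next, pull down FLAG-tagged wild type and both mutants with GFP fusions of LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Extract nuclei well, include GFP alone, and check baits by p62 recovery. Normalize recovered coactivator to its input and to captured bait. An allele qualifies when every wild-type interaction is strongly reduced and its abundance, localization and turnover remain normal.

If your existing allele qualifies, use it. If only the deletion does, sequence both alongside wild type, with several independent clones each, and look for genes whose expression follows binding.

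Finally, verify that the deletion still reaches its target promoters. Individual knockdowns of relevant paralogs should shift your candidate genes more in wild-type cells than in deletion cells.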